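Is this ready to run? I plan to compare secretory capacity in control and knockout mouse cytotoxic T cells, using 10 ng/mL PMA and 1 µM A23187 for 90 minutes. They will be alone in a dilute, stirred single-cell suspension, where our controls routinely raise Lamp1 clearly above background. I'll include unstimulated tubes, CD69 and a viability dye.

Best answer. Yes. You are reading a capacity from a marker, and markers can miss real activity when they demand something more. In fly ovaries, a genetic driver can silence genes where its reporter is invisible, probably because visible fluorescence takes stronger activity.

With T cells, the extra demand can be integrin-mediated target contact, which these drugs don't replace when they bypass the TCR. An adhesion mutant then loses the secretion that targets add and resembles a granule mutant. Labs get mixed results, so anyone using targets should check for that.

Your cells have no targets to grip, so neither genotype has that component to lose, and your controls give a usable signal without it. Run it as written, gate on live cells, and subtract each genotype's unstimulated background. Reduced Lamp1 with normal CD69 would suggest a secretory defect.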